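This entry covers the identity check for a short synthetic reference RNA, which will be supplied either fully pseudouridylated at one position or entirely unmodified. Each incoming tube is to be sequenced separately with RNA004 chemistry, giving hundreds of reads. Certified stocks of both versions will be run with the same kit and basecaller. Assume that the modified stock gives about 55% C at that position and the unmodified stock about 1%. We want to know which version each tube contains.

C calls arise here when pseudouridine alters the pore current enough for the basecaller to misread U. At some fully modified RNA004 sites this hardly happens, although Dorado's modification model still detects them. Experience differs between labs, which is why the response needs checking at known sites. Our certified stocks provide that check for this exact sequence, and their wide separation makes ordinary mismatch counting suitable.

1. Process the tubes and both stocks with identical settings, so that their error rates are comparable.
2. At the test position, divide C calls by all base calls. Hundreds of reads are ample to separate values this far apart.
3. Compare each tube with the two stocks. Use the result only to assign identity, because a mismatch percentage is not the percentage of molecules modified.
4. Label a tube as pseudouridylated if it resembles the modified stock, and as unmodified if it resembles the unmodified stock. A low C fraction is informative here, since the modified version of this very molecule miscalls strongly.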